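A microbiologist who sees an iron-regulated gene switch on naturally assumes that iron is scarce. Yet in Vibrio cholerae lacking efflux pumps and growing in rich medium, the gene hutA rises because an envelope stress response also drives it. Other iron-regulated genes stay flat.

A soil scientist may similarly take falling soil-derived carbon dioxide to mean slower decay. After sugar is added, however, that release can fall while ammonium production rises, possibly because microbes respire the sugar while still dismantling organic matter. The mechanisms differ, but each intervention has its own route to the indicator.

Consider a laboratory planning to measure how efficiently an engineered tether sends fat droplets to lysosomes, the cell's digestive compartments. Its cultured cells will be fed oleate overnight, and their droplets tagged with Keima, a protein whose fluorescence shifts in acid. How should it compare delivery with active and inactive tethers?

Again, something lies between event and indicator, and changing it changes the answer. Acidification links delivery to fluorescence much as respiration links decay to carbon dioxide. Unlike the bacterial gene, this indicator is likely to read low, selling the tether short.

Forcing fat into lysosomes probably weakens their acidity, so Keima may miss most where delivery is greatest. Testing it at an imposed pH of 4.5 would not show this. The laboratory should find droplets enclosed by the lysosomal membrane protein LAMP1 and measure, in each condition, what share Keima detects. It should also check whether lysosomes expel their cargo, by measuring cell-surface LAMP1 and triglyceride released into serum-free medium over about six hours.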